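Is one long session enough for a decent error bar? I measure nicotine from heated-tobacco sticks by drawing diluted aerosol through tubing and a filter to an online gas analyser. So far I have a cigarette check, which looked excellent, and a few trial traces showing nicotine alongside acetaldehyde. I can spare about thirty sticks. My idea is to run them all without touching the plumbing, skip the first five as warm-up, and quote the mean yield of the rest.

Best answer: That could give you a tight error bar around a value that is too low. The five you would skip meet the cleanest path. Later sticks pass over accumulated condensate, which can take up nicotine and let it out slowly. A cigarette check can miss this entirely.

1. Fit short, clean tubing and an unused filter. Dilute enough to maintain sample flow while keeping nicotine's tail quantifiable.
2. Run at least ten sticks, tracking yield and the gap between the nicotine and acetaldehyde peaks. Initially, the peaks should coincide.
3. Accept the unbroken series from stick one until just before the gap widens or yield declines.
4. Use your other sticks in batches of that length, cleaning and replacing the filter each time.
5. For each stick, integrate background-corrected mass concentration, tail included, and multiply by total diluted flow at matching temperature and pressure.
6. Take your mean and error bar from the batch averages.

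Three or four sticks per batch is only a starting guess, since evidence on the onset is thin. Check your result against pad collection with chromatography.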